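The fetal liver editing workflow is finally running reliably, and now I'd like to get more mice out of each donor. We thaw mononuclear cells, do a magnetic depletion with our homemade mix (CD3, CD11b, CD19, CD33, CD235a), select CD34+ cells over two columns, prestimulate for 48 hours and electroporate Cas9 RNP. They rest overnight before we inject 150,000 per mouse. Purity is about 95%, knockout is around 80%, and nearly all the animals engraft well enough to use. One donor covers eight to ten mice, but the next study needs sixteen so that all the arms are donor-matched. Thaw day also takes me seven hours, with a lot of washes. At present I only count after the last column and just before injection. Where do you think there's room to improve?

My first bet is the anti-CD33. CD33 is broadly expressed on fetal liver CD34+ cells, so you may be discarding many, including stem cells, despite good purity. I'd try these, in order:

- Drop the depletion on half a sample and compare CD34+ and CD34+CD38−CD90+ yields. Two CD34 columns usually suffice, and you'll save washes. If you still need depletion, omit CD33.
- Lower the dose. Your current yield covers sixteen mice at 75,000 to 90,000 each, which is often enough with fetal liver. Compare 50,000, 80,000 and 150,000 edited cells from one donor first, checking chimerism and knockout at 12 to 16 weeks.
- Count after thawing, depletion and each column, and before and after electroporation. Stain aliquots and discarded fractions for CD34 to locate losses.
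- If electroporation is costly, try a gentler pulse or less RNP.

DNase at thaw also reduces losses to clumping. Keep the second column, since it limits T cell carryover.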